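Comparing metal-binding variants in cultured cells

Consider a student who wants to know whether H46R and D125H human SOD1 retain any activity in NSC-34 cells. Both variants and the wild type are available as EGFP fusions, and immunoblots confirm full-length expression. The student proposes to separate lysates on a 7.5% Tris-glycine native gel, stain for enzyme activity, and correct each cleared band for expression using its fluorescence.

The fusions should first be rebuilt with tdTomato. Native migration depends on charge and shape as well as mass, and despite its added size, SOD1-EGFP travels too close to endogenous mouse SOD1 for reliable densitometry. Host clearing can then make a nearly inactive variant appear functional. SOD1-tdTomato resolves adequately, while EGFP is best reserved for imaging and denaturing immunoblots.

Express the new constructs for about 48 hours, alongside untransfected cells and an inactive G85R fusion. Run cleared native lysates at 4°C, at a loading that keeps both signals linear. Capture fluorescence before staining the same gel with NBT/riboflavin.

Neither control should produce clearing at the fusion positions. If one does, adjust the acrylamide percentage or run length. Always make this check, as the tag recommendation has only qualitative support from one cell line and gel system.

For each variant, calculate background-subtracted fusion clearing divided by fluorescence, then divide by the wild-type ratio on that gel. Omit the host band and include the same species in every lane, remembering that mutants may be largely monomeric.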